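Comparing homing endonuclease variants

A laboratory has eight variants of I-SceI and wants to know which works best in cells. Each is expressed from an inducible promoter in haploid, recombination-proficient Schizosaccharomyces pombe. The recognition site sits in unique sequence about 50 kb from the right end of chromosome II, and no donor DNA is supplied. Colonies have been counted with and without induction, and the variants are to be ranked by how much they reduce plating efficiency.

A colony forms either because its founder escaped cutting or because it healed the break. Near a dispensable chromosome end, nearly every cut cell can heal. The distal fragment is lost, and degradation runs inward, even for some 20 kb, to a repeat that recombines with a copy at another end. The chromosome gains a telomere and no longer carries the target. An excellent enzyme can therefore plate like a dead one.

Move the site to an internal locus such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Pilot active and inactive enzymes, checking cutting during the first hours by Southern blot. Once cutting is shown to kill, divide induced by uninduced colony counts and normalize to a no-site control. Lower values mean greater activity.

If the site must stay, insert a marker distal to it and score loss above the uninduced background, inducing without selection for the marker. Confirm loss by PCR. This ranking is largely untested, so check it against directly measured cutting.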